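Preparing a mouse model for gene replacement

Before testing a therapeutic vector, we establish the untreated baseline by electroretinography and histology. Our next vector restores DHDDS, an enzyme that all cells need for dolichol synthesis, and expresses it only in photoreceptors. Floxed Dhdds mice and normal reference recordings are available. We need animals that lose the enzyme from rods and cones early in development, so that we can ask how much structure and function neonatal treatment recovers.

An electroretinogram (ERG) arises when outer segments absorb light and change the currents flowing through the retina. Those segments depend on the retinal pigment epithelium (RPE), so injury to either tissue can flatten the trace. A model lacking the enzyme in both could make a good photoreceptor vector look useless.

1. Build the model on the 219-kb BAC-Crx-Cre, and have the supplier verify its identity. This decision outweighs all the others. The 12-kb promoter Crx-Cre reaches the RPE and brain as well, and losing a vital gene with it can bring retinal whorls, poor growth, and premature death. The BAC line can preserve layering and health while outer segments still fail, which is the defect the vector should treat.
2. Map recombination with tdTomato. Accept the stock only if photoreceptors are positive and RPE is negative. Record any bipolar labeling, since these cells express Crx and generate the b-wave.
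3. Set up Cre-positive flox/+ by flox/flox matings. Unlinked loci yield 25% knockouts and 25% Cre-negative flox/flox controls. Using fertile knockouts as the Cre parent raises both to 50%.
4. Establish enzyme loss in tissue sections, because whole-retina immunoblots include cells that retain it.
5. Examine lamination on postnatal day 9, with electron microscopy of basal bodies, connecting cilia, and discs, to define the early defect.
6. Schedule ERGs for about day 15 and further histology for about day 17. By four weeks, a flat trace could mean either absent outer segments or absent cells.
7. Postpone dosing if there are whorls, low weights, or bad teeth, and seek deletion in other tissues. Normal carriers offer no assurance, since their remaining allele can conceal it. An unexpectedly normal knockout warrants a check for compensation.

The driver difference is documented for just one gene pair, and onset or efficiency of Cre may explain part of it. Characterize untreated litters first.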